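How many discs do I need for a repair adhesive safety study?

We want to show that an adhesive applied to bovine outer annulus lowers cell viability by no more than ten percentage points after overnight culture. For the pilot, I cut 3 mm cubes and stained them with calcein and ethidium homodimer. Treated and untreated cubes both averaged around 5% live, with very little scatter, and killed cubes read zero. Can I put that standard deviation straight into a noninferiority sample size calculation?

Redo the pilot first. A baseline of 5% cannot drop ten points, and yours may well be a staining artifact. Calcein AM can miss live cells in outer annulus even in cubes that small, probably because it struggles to enter the matrix. Ethidium still labels the dead, so healthy tissue reads a few percent instead of roughly 90%. That floor can hide toxicity and shrink your standard deviation. Killed cubes read zero whether or not the problem is present.

The essential changes are a fresh control and a collagenase step.

1. More than a day ahead, put a disc through two rounds of liquid nitrogen freezing and 37°C thawing, followed by 24 hours in 56°C PBS.
2. On staining day, dissect a fresh disc to supply live controls for every region you score. Untreated cultured discs cannot substitute, as they might really have died.
3. Trim off bone and cut 3–5 mm pieces, sorted by region.
4. **Digest for 1 hour at 37°C in 1 mg/mL Collagenase P**, made up in serum-free, high-glucose DMEM.
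5. Stain in the dark for 1 hour at 37°C, using 1 mL serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1.
6. After two washes, mount in PBS and collect confocal images immediately, with settings chosen from both controls.
7. Score three or more fields per piece away from cut damage, as 100 × green/(green + red).

Proceed when fresh tissue exceeds about 85% everywhere and killed tissue is near zero. If fresh annulus stays low, work on penetration. Also compare red counts in killed pieces with and without enzyme, since losing dead cells would flatter your adhesive. The evidence is thin beyond overnight bovine culture, so recheck both controls if you go longer.

Then use the new between-disc standard deviation, s, in percentage points. For independent groups, no true difference, 80% power and one-sided alpha of 0.025, you need approximately 16 × s²/10² discs per group. Use a t-based calculation if that number is small, and account for discs sharing an animal.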